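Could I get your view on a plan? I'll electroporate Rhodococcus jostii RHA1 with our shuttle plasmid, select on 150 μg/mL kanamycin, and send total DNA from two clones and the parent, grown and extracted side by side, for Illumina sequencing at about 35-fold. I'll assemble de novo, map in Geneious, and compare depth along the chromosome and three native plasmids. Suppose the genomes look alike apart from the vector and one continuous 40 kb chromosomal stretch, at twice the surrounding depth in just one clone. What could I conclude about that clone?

Read depth tracks copy number, so a stretch at about 70-fold against a 35-fold background suggests two copies. Across 40 kb, with 150-base reads, that is roughly 19,000 reads where you would expect 9,000, far beyond sampling noise.

Could sequencing simply be over-representing that region? Coverage does vary with base composition, and RHA1 is GC-rich. But the same sequence is present in the parent and the other clone, processed side by side, so that bias should appear in them too. It would also be very unlikely to produce a continuous twofold step over 40 kb. Replication in growing cells gives a broad gradient from the origin, which doesn't fit either. The extra DNA is real.

Depth alone doesn't tell us where the second copy sits, and the de novo assembly may well collapse identical copies into one. A tandem arrangement is the likeliest, and split reads or outward-facing pairs at the boundaries in your Geneious mapping may reveal the junction, unless it lies within a long repeat. With only one clone affected, I wouldn't attribute the event to the vector or to electroporation, since it could have arisen spontaneously.

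You can conclude that this clone carries a duplication of about 40 kb of chromosome that the parent and its sibling lack. It therefore differs from the parent by more than the vector, and I'd use the other clone for further work.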